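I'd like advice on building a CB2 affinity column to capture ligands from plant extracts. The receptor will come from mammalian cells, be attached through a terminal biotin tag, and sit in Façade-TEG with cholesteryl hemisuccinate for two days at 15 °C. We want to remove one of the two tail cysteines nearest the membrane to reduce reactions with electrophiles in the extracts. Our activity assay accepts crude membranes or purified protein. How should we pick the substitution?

Coupling often blocks a receptor's binding pocket, but attachment through a terminal tag makes that unlikely. Notice instead that you can test the protein in two environments and will use it in only one. What a mutation costs depends on what else is supporting the fold, so the easier test can put candidates in the wrong order.

Crude membranes could thus recommend a receptor that dies on your column, making active extracts seem empty. CB2 can tolerate losing its palmitoylated cysteine in a bilayer yet become much less stable in detergent, possibly because palmitate tethers the tail to the micelle. Replacing a nearby cysteine can look worse in membranes and barely matter after purification.

Make the choice in column buffer. Purify a little wild type and both mutants, matching ligand and cholesteryl hemisuccinate concentrations. Heat them at 40–42 °C, move timed aliquots onto ice, and compare the fraction of starting activity left. Alongside this, locate the palmitate by tandem mass spectrometry of unreduced, unalkylated digests, looking for 238.23 Da added to cysteine. Keep that residue, replace the other, and confirm that the construct lasts two days at 15 °C before you pack the column.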